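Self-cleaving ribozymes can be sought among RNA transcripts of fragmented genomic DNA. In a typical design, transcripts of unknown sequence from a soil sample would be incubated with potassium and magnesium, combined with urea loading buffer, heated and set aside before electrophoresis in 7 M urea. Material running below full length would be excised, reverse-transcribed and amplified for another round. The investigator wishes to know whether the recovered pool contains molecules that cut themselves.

Mobility alone cannot establish this. Some intact guanine-rich DNAs fold in salt within minutes of cooling, run with cleavage products and can overrun a selection. An RNA pool may or may not behave likewise, so test it. Split one reaction and prepare half as planned. Treat the rest with EDTA, ethanol-precipitate, dissolve in salt-free urea buffer, heat at 90 °C for five minutes and load immediately. Compare the halves beside markers; signal returning to full length implicates folding. Advance the pool only if the band persists and both fragments can be detected.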